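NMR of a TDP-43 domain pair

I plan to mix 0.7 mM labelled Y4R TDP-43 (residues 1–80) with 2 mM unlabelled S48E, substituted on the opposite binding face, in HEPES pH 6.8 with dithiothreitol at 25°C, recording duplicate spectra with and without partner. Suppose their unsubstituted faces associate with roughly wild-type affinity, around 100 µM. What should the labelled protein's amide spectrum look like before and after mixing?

The TDP-43 N-terminal domain normally assembles head to tail, forming chains that broaden its signals at high concentration. Y4R disables one face and S48E the other, so each should remain largely monomeric alone. Together they can use their intact faces to form a heterodimer with both ends blocked.

One concern is that Y4R might unfold the domain. However, it changes an interface residue near the N-terminus, and association at roughly wild-type affinity requires the opposite face to be properly folded. Substantial misfolding is therefore unlikely. Residual self-association could also broaden peaks, but the damaged faces would need to retain affinities of a few millimolar or tighter to matter much. With these disruptive charge substitutions, extensive chain formation is unlikely.

For final concentrations of 0.7 and 2 mM and a dissociation constant of 0.1 mM, the binding equation gives about 0.65 mM complex, so roughly 93% of the labelled protein is bound. Its effective mass rises from about 9 to 18 kDa, still well within reach of an amide HSQC at 25°C.

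Before mixing, the spectrum should show sharp, well-dispersed peaks, approximately one per non-proline residue. Afterwards it should remain well dispersed, with moderately broader lines and clear shifts concentrated at Y4R's intact binding face, around Ser48. Some interface peaks may weaken or disappear through exchange broadening, but most should stay near their original positions, consistent with a folded, nearly saturated heterodimer. The unlabelled partner will be effectively invisible.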